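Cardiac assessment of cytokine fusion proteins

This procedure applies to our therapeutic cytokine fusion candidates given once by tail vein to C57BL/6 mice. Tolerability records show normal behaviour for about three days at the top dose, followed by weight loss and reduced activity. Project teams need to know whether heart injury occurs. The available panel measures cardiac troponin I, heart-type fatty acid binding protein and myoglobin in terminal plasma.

1. Book collections at 24 and 48 hours, although the mice will look healthy. Markers can be high then and normal during illness, despite lasting damage. Both times are needed because laboratories differ on whether troponin declines after 36 hours or persists to 48.
2. Add 6–8 hours when possible, to catch early release. Reserve one- to three-hour bleeds for suspected rapid injury, since peak exposure can precede damage.
3. Schedule an illness group last, because a normal result there excludes nothing.
4. Bleed time-matched vehicle mice identically. Avoid cardiac puncture, which can itself release markers.
5. Seek agreement across the panel, ranking troponin first because the others also occur in skeletal muscle.
6. Fix ventricle in glutaraldehyde for electron microscopy, including from mice euthanized for illness. Routine histology can miss the injury and cannot compensate for poor timing.
7. Verify the schedule for each candidate, because its supporting evidence is limited. Where numbers and humane endpoints permit, test 2, 6, 12, 24, 36, 48 and 72 hours. Retain the earliest clear rise and a later elevated point.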